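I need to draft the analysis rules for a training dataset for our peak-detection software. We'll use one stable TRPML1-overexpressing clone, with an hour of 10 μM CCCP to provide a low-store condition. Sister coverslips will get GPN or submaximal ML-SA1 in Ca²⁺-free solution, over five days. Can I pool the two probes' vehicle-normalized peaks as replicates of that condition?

Variable transfection would be the obvious objection, but this is a stable clone.

Pooling assumes that two readouts measure one thing, and here only one passes through a channel that the treatment stimulates. Such a readout can climb while the reserve behind it declines, so averaging can cancel two real effects.

CCCP-induced ROS keep TRPML1 active. I should expect smaller GPN responses but larger ML-SA1 peaks, overexpression notwithstanding, probably because easier opening outweighs partial emptying. Pooled, they might look like a noisy absence of effect, and I'd be labelling enlarged peaks as depleted ones.

I'll keep two outcomes, each with its own replicates. Every day needs all four combinations of pretreatment and probe, in 1 mM EGTA, yielding one baseline-subtracted treated-to-vehicle ratio per probe. Only GPN will serve as the rough store label. Days when GPN is below one and ML-SA1 above one stay in the dataset, annotated as suggesting tonic TRPML1 activity.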